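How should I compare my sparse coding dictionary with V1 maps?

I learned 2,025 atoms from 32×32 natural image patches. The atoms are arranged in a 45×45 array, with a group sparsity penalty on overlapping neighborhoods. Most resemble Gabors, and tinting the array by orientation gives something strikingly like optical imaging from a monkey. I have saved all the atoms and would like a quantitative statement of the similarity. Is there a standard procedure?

First find out whether the orientation patches exist in the image itself. In a monkey, moving across cortex moves smoothly across the visual field, so cortical domains should have counterparts there. Your penalty only makes coactive atoms neighbors. Remote parts of the array can encode the same spot at right angles to each other, so a beautiful array can be salt-and-pepper in visual space.

1. Fit a Gabor to every atom, and discard any with a mean absolute error above 12.5% of that atom's range.
2. Draw each survivor at its fitted center in the 32×32 patch, using a cyclic color scale for orientation modulo 180°. Do not smooth, since smoothing can make noise look patchy. This is the figure to judge, with the array alongside for comparison.
3. Sort the atoms into K equal orientation ranges, for K = 4, 5 and 6.
4. For a range holding M atoms, count centers in B equal bins, with B close to M. For 400 atoms, use 20×20 bins.
5. Calculate the Kullback–Leibler divergence from a regular lattice, D = Σ p log(pB). Here p is a bin's fraction of the centers, and empty bins add zero.
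6. Find its percentile among 10,000 sets of M uniformly random points in the same region.

An unremarkable percentile means no detectable domains. Below the fifth, similar orientations are spread more evenly than chance. Both count against a primate-like map. A high percentile is ambiguous, because atoms of every orientation might crowd together, so permute orientations among the fixed centers and see whether D still stands out.

Also confirm that the test finds artificial domains at your atom count and patch size, with realistic receptive-field scatter. Go on to spacing and pinwheels only if your domains survive. The array itself is a fair map only once you have verified smooth retinotopy across all of it.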